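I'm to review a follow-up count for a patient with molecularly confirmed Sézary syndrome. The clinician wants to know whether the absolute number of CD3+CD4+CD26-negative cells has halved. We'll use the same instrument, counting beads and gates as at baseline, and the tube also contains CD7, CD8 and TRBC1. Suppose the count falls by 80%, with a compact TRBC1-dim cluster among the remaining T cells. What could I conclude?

A change of method could mimic a response, but the instrument, beads and gates will match.

The cluster catches my eye because an intermediate signal for one of two isoforms leaves identity unsettled. With TRBC1 alone, such subsets are often artefacts, and they mislead when someone counts them as clonal on that basis.

The artefact may well be present here, but to affect my answer it would have to move cells into or out of the count. That gate uses CD3, CD4 and CD26. Each cell is included or excluded identically whatever its TRBC1 intensity, and I'm not being asked to establish a clone.

I could conclude that the count has more than halved. I'd report both absolute values and the 80% fall as usual, with no further staining.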